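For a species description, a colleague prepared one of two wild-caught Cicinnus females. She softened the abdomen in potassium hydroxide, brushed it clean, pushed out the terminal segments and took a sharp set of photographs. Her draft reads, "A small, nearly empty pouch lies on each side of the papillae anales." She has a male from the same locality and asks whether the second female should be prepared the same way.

She should change the order, because "nearly empty" may describe her handling. Such pouches can carry loose setae, apparently left by the male, and extending the segments can eject most of them. The second female should be photographed from above and below while still retracted, before any brushing or rinsing. She should then extend slowly, save each side's contents separately, retake both views and compare the setae with the male's easily shed ones. Nobody knows how common this loss is, but her paired images will show whether it happened here.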